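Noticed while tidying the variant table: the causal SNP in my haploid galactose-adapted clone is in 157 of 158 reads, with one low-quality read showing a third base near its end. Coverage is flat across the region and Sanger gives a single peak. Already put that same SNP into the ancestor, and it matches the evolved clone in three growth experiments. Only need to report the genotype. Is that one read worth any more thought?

No. One low-quality base near a read end is ordinary sequencing error, and one in 158 is unremarkable. The flat coverage and single Sanger peak support a clean haploid call, and your reconstruction separately shows that the SNP is sufficient for the growth phenotype.

Report the clone as carrying the mutant allele, giving the reference version, position and base change. You could write: "The SNP was supported by 157 of 158 reads and confirmed by Sanger sequencing."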